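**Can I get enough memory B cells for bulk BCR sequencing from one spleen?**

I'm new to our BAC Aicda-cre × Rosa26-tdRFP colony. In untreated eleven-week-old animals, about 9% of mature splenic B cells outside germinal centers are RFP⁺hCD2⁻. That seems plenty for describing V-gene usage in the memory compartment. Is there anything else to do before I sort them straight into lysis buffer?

Sort only the red cells that show independent signs of memory, and pool spleens if that leaves too few. Much of your 9% may be naive, because this driver can flip the reporter during B-cell development. Gating on mature cells retains everything that was flipped earlier, so you could end up describing naive V-gene usage.

People's results with this vary, so look at your own T2 cells. Calculate (% of T2 cells labeled)/(% of mature non-germinal-center cells labeled) per animal. With stable labeling and no survival difference, that estimates the developmental contribution. If T2 labeling is also close to 9%, RFP is hardly selecting memory at all. A clean Cre-negative sample doesn't settle this.

Keep your gate as a parent, dumping CD3⁺, CD138⁺ and CD43⁺ cells, and collect IgM⁻IgD⁻ cells that stain for IgG or IgA. For an IgM library, drop marginal zone cells and require CD73, CD80 or PD-L2, acknowledging that some real memory is excluded. Finally, assess enrichment from the percentage of mutated JH4 introns, using unlabeled naive and germinal center cells as references.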